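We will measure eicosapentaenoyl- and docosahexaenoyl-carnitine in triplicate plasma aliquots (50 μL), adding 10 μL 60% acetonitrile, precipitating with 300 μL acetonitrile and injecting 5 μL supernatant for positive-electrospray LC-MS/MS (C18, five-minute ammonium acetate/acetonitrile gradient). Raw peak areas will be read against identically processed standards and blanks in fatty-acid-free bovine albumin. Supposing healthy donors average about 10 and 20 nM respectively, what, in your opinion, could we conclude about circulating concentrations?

The calculation assumes that a given concentration produces the same peak area in plasma extract as in albumin extract. Identical processing accounts for dilution and some extraction loss, but does it account for ionization?

Here it probably does not. Acetonitrile removes protein while leaving much of the plasma phospholipid in solution. Lysophosphatidylcholines total roughly a few hundred micromolar, around ten thousand times your analyte concentrations. They ionize strongly in positive mode and can elute near long-chain acylcarnitines on a short C18 gradient. The albumin standards largely lack them, and the added 60% acetonitrile contains no stated internal standard to track the difference.

Suppression is the likelier direction. If plasma halved the response, for example, a true 20 nM would read as 10 nM. The two analytes could be affected unequally, distorting their ratio too. Tight triplicates and clean blanks would reveal none of this.

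Add a deuterated long-chain acylcarnitine standard before precipitation, ideally one matched to each analyte or eluting very close to it. Then compare standard-addition slopes in several donors' plasma with the albumin slope. If they agree within about 15%, the albumin calibration is usable. Otherwise, improve the separation, remove phospholipids or quantify by standard addition.

As planned, and provided the peak identities are confirmed, you could conclude that both compounds circulate, probably in the nanomolar to tens-of-nanomolar range. You could not report 10 and 20 nM as accurate concentrations or treat the twofold difference as established.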